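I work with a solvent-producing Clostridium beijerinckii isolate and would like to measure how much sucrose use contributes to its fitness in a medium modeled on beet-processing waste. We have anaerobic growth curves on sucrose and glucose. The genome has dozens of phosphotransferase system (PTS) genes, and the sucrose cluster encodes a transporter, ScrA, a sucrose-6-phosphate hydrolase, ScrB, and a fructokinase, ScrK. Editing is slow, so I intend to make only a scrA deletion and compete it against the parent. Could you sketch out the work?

I would make scrB your leading candidate. Losing ScrA leaves the breakdown machinery available to any other PTS that accepts sucrose. Your mutant could then retain much of the benefit you meant to remove. I cannot say that your isolate has this bypass, and the general evidence is limited, but it is an expensive gamble with a single edit.

Start with the genome. Look for other hydrolases, including secreted enzymes that could split sucrose outside the cell. If nothing is likely to replace or circumvent ScrB, delete its gene in frame. ScrK is a poor target because the glucose half of sucrose would remain usable.

Next, establish that feeding has stopped. Transfer washed cells into defined medium with sucrose as the sole carbon source, running the parent and no-carbon bottles in parallel. Keep them for roughly three days, as weak growth can stay invisible for two. Also show that glucose growth is intact and that supplying scrB rescues the defect.

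Then measure whether sucrose harms the mutant, since it can still import the sugar and may accumulate its phosphate. Grow replicates of each strain in broth that supports both, with and without sucrose. Divide the area under each sucrose curve by the corresponding area without it. A mutant ratio indistinguishable from one is what you want. A higher ratio, especially with additional acid production, points to leftover metabolism. A lower one shows inhibition, so titrate sucrose in search of a level that spares the mutant while benefiting the parent.

Finally, mix the strains with and without sucrose, using a shared carbon source that does not suppress the parent's sucrose use. Your competitive index is (final mutant / final parent) / (initial mutant / initial parent), and it should be close to one without sucrose. If you could not eliminate inhibition, present the fitness loss as the joint effect of missing food and sucrose sensitivity.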